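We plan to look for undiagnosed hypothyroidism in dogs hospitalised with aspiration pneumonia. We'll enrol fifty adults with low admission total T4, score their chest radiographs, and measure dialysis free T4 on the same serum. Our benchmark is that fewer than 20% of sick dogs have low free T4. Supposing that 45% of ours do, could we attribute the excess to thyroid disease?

Look at how a dog gets into each side of that comparison. Whenever subjects are chosen for being low on one measurement, they tend to be low on related ones, and can differ from an unselected group without having any additional disease.

Your benchmark is diluted by dogs with normal total T4, which rarely have low free T4. Your entry rule excludes them. Imagine that a third of sick euthyroid dogs have low total T4, and that 15% of the whole group, all within that third, have low free T4. You would get your 45% without a single hypothyroid dog.

So you couldn't draw that conclusion. With low total T4, the share of sick euthyroid dogs whose dialysis result is normal may be as little as 41% or as much as 97%. The evidence conflicts, and nobody has isolated why, so check whether the gap is large at your laboratory. Request its results for euthyroid dogs with low total T4 and similarly severe illness, and make those your benchmark. To learn whether any of your fifty are hypothyroid, retest them once recovered, two to four weeks after discharge, and investigate those that stay low.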